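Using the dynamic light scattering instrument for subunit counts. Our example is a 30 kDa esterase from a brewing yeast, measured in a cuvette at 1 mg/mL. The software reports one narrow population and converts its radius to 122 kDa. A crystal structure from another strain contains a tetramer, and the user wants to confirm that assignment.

1. Treat 122 kDa as apparent. The software assumes a shape, so a compact hexamer or a mixture can imitate the crystal's tetramer.
2. Compare both strains' sequences, since one cysteine can change the assembly.
3. Look for disulfide-linked chains by SDS-PAGE with and without reductant. If they appear, compare native masses with and without DTT.
4. Use native mass spectrometry in volatile buffer at several concentrations, because it weighs species regardless of shape and can expose dissociation.
5. State the variant, buffer, concentration and redox state, because the count may depend on them.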